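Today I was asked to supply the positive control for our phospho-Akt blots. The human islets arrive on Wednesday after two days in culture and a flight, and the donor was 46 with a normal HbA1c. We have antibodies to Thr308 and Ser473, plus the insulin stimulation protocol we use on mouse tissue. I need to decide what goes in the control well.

I can't count on insulin alone. Despite that HbA1c, shipped islets may have chronic mTOR/S6K1 feedback cutting the receptor off from Akt, so I should damp mTOR while stimulating. After overnight recovery, I'll give MSDC-0160 (trying 10, 20 and 50 µM) with 100 ng/mL IGF-1 for 90 minutes in serum-containing medium. Both sites, normalized to total Akt, should rise above vehicle and ligand alone, while phospho-S6 falls. Findings vary between laboratories, so I'll include vehicle and each agent separately to learn whether our islets need the combination.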